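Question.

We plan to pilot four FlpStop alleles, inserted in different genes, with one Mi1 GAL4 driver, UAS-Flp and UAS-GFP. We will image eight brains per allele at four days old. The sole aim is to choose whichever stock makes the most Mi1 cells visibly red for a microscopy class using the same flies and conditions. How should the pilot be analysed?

Model answer. Fluorescence here depends on more than recombination, since a reporter inside a gene can stay dark, apparently where that gene is silent. This recalls gels that miss weak wall-cutting enzymes, probably because a band needs the wall to fall apart as well as be cut.

Such an effect misleads only when the signal stands in for something else, such as inversion. Here redness is itself the quantity wanted. A dark allele is useless to the class whatever the reason.

Analyse the counts as usual. Divide double-positive cells by GFP-positive cells in each brain, treat brains as replicates, and choose the allele with the highest mean.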